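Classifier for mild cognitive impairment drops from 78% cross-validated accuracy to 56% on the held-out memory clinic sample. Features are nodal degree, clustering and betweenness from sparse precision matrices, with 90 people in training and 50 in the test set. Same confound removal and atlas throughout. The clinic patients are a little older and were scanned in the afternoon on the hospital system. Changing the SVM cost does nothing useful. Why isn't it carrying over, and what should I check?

The likeliest cause is the scanner change. Sparse precision graphs are sensitive to noise, TR and scan length, which identical preprocessing doesn't equalize and SVM cost can't repair. I'd check in this order:

1. Test for site shift by training a classifier to distinguish the samples, within diagnosis. If it does so easily, match scan duration and graph density, then try ComBat with age as a covariate, withholding test diagnoses. Afternoon drowsiness may contribute, but can't be separated from site here.
2. See whether 78% was optimistic. Put feature selection, scaling, confound fitting and tuning inside repeated nested cross-validation, split by person. A fall toward 60% would explain most of the gap.
3. Look for shortcuts by predicting diagnosis from age and motion alone. If that rivals your model, match or adjust for them during training. If the features track motion, as sparse graphical lasso measures can, check whether regressing out the global signal before fitting weakens that link (adding it as a node is unlikely to).
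4. Compare diagnostic criteria. Clinic patients without MCI often have memory complaints and are harder to distinguish than healthy volunteers, so you may need similar people in training.

Before any of that, plot the clinic decision scores by diagnosis. A good AUC with most people assigned to one class means the threshold needs recalibrating, while an AUC near 0.5 means the signal hasn't transferred.

With 50 people, 56% has an interval of roughly 42 to 70%. If nothing helps, try simpler shrinkage correlation features with ridge logistic regression, and confirm any revised model on fresh data.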